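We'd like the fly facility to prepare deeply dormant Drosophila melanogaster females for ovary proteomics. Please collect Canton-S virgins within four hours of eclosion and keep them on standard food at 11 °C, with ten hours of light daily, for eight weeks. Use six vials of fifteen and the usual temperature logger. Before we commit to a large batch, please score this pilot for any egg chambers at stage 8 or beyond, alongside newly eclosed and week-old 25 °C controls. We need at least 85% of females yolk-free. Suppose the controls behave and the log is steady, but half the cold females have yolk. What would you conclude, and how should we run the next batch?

Half of ninety females is far below 85%, with a sampling error of only about five percentage points if the vials agree. A steady log argues against accidental warming, and well-behaved controls show that the scoring distinguishes immature from vitellogenic ovaries. Collection within four hours of eclosion precedes appreciable yolk deposition, so late collection is also an unlikely explanation.

The eight-week hold is more suspect. It is natural to assume that longer cold exposure deepens dormancy, but reproductive arrest in D. melanogaster is shallow and need not last. At 11 °C, development is greatly slowed without necessarily stopping, and fed females can gradually resume yolk deposition with no change in conditions. A cohort that was mostly yolk-free at three weeks could therefore be half vitellogenic by eight. Extending the hold would probably worsen the result, and shortening the day is unlikely to rescue it because temperature generally dominates photoperiod in this response.

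A single endpoint cannot prove that sequence, however. This Canton-S stock might instead enter arrest poorly, with many females never having been dormant. The two readings predict different things at an earlier harvest: escape predicts a high yolk-free fraction, whereas weak induction predicts that many females will already have yolk. The distinction matters before scaling up, because yolk proteins from even a few advanced chambers could distort a pooled ovary proteome. Selecting the yolk-free half at eight weeks would avoid that contamination, but would sample a subset that may itself be close to resuming development.

The pilot would show that these conditions fail to deliver the required arrest at eight weeks, most plausibly because females escape over time. Run the next batch at the same small scale, changing only the harvest to three weeks and retaining the stage 8 criterion. If at least 85% are yolk-free, scale up on that schedule and describe the material as three-week cold-arrested ovaries, since yolk absence alone does not establish depth. If it falls short, repeat the three-week pilot at 10 °C before committing to production.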